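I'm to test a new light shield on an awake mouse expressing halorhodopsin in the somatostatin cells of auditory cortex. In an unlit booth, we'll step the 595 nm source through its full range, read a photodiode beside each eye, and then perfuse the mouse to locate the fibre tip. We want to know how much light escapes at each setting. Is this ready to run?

Room light would be most people's worry, but the booth is dark.

What catches my attention is the climb to maximum. A heavy exposure can upset living tissue so that every later measurement describes the upset. Awake cortex needs inhibition to restrain its recurrent excitation, and strong interneuron silencing can abolish sound responses and leave it lastingly bursty. The risk is unquantified and labs differ, so for a tuning experiment I'd start dim, stop at the first clear rise in spontaneous firing, and check that the original state survived.

But what does this answer depend on? The source, the shield and two photodiodes. The cortex may well turn bursty, and light will get past the shield just the same. No later recording inherits the change, since the mouse goes straight to histology. I'll run the whole range as written.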